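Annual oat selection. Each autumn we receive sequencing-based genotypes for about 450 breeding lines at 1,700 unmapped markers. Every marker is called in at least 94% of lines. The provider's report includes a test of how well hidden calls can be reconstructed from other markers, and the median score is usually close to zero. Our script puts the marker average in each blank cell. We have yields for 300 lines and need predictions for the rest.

1. Fill the blanks with marker means, as the script already does. No marker here lacks more than 6% of its calls, and means generally suffice up to about 20%. Observed calls already supply nearly all the information on how the lines are related.
2. Do not add an imputer comparison for these data. It matters when many markers lack something like half their calls or more. Mean filling then pulls lines strongly toward the population average, and random forest imputation can improve trait prediction even when it reconstructs hidden calls badly. With so few blanks, there is little lost information to win back.
3. Calculate each mean from the observed calls of all 450 lines and leave it unrounded, so that training lines and candidates are treated alike.
4. Fit GBLUP to the 300 lines with yields and estimate accuracy by repeated cross-validation. Look within subpopulations too, since differences between groups can inflate the pooled figure.
5. Predict the remaining lines using all training records, and send the ranking to the breeder.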